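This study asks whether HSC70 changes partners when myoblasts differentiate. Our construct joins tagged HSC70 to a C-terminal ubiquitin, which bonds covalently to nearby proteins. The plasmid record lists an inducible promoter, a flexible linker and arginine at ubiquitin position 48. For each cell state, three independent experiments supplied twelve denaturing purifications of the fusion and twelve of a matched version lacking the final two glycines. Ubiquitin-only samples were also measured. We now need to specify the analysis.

The construct is suitable, and the analysis will proceed as usual. Ubiquitin-activated traps can fail when the fused ubiquitin retains lysine 48, which probably seeds chains that send bait and catch to the proteasome. For HSC70, that can mean essentially no hits. Our plasmid already encodes arginine there, so nothing needs remaking.

Within each cell state, we will normalize intensities to recovered bait and fill missing values from the lowest 5% of intensities. Enrichment will be the mean for the active fusion divided by the mean for the glycine-deleted control. We will obtain p-values from 1,000 random label reassignments, hold the false discovery rate at 5%, and remove proteins captured by ubiquitin alone.

Recovery of HOP, HIP and HSP90 will serve as the routine check that trapping worked. Because partner lists vary considerably between repeats, we will give priority to differences that recur across the independent experiments. Those will be reported as candidate changes in HSC70 binding during differentiation.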